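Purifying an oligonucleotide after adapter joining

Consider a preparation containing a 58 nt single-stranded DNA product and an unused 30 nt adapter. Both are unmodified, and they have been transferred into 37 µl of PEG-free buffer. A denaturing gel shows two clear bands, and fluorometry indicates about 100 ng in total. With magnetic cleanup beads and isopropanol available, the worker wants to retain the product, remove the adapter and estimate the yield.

Choose the isopropanol concentration from the lengths of both strands. On SPRI beads at 7.5% PEG, half recovery requires about 39% isopropanol for 58 nt but about 53% for 30 nt. At 44%, expect roughly nine-tenths of the product to bind and only a twentieth of the adapter. Assuming that so much alcohol captures every oligo reasonably well would hide this opportunity for separation, which needs a length difference of about 20 nt or more.

For sample volume X and isopropanol percentage Q, calculate the total volume as V = X/(0.625 − Q/100). Here V is 200 µl. Add 0.375V, or 75 µl, of bead suspension (20% PEG, 2.5 M NaCl) and QV/100, or 88 µl, of pure isopropanol. Allow binding, collect the beads, wash and elute. Divide the product mass required by about 0.9 to estimate the product input.

These recoveries may not transfer exactly between bead formulations. Test each strand separately at 41%, 44% and 47% by fluorometry, and confirm the purity of the processed mixture on a gel.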